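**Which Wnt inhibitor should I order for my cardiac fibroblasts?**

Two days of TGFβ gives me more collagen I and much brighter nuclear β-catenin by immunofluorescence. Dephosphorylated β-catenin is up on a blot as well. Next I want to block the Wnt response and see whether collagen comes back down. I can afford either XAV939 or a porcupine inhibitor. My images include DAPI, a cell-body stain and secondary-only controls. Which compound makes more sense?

Bright nuclei can arise because β-catenin concentrates there or because the entire cell contains more of it. TGFβ can cause the latter, raising dephosphorylated β-catenin and collagen too, without inducing canonical Wnt transcription. Before ordering, find out whether you have a Wnt response to block.

Segment each nucleus and its surrounding cell, and treat the remainder as cytoplasm. Subtract each compartment's secondary-only background from its mean intensity, then **divide nuclear by cytoplasmic signal, cell by cell**. Summarise by experiment and compare with the paired vehicle, keeping both intensities in view. Run APC siRNA against non-targeting siRNA to see what real activation does to this ratio.

If TGFβ raises the ratio as well, an inhibitor experiment has a reasonable basis. If the ratio is level or lower, your images show accumulation without nuclear enrichment and justify neither purchase. A drug might still reduce collagen, but that would not prove TGFβ had activated Wnt.

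Reports from different labs conflict, and cardiac cells may behave differently, so check AXIN2 by qPCR in serum-matched cultures first.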